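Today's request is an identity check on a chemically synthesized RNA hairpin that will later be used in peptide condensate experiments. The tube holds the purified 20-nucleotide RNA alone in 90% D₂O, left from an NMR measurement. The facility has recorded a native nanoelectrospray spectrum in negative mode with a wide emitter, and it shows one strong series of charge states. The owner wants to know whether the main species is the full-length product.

The only analyte in this tube is RNA, and that decides how I treat the spectrum. Heavy water, negative polarity and a wide tip would worry me if I were looking for a peptide or a typical protein. Their signals can all but disappear under those conditions, seemingly through a buildup of sodium adducts. RNA is largely spared, as are neutral polysaccharides and extremely acidic proteins. Nothing susceptible is present here, so I can use the existing data without a rescue experiment.

I will assign the charges, deconvolute the series and compare the result with the expected full-length mass. I must allow for deuterium at the exchangeable positions, which adds about 1.006 Da per replaced hydrogen. Because some deuterium can be lost again during spraying, I will calculate a plausible mass window. A missing nucleotide would lower the mass by roughly 300 Da, which is readily distinguishable from that uncertainty.

If the main species falls inside the window, I will report that its mass is consistent with the full-length hairpin.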